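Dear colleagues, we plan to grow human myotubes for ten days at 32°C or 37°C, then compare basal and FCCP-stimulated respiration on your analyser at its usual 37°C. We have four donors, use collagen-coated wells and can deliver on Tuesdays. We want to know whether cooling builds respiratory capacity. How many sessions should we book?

Before counting sessions, note that your groups have different histories but would share a setting native to only one. That can understate the other, however often you repeat it. When accessible DNA is mapped by enzymatic tagging, for instance, the temperature that suits unfixed nuclei shortchanges promoter signal in fixed ones. Here, you could overlook a real gain in the cooled myotubes.

Cool-adapted mouse adipocytes show their raised basal rate at either temperature, but a higher maximum seen at 31°C can disappear at 37°C, for unknown reasons. In myotubes this is only a suspicion, so book eight sessions: one at 32°C and one at 37°C per donor, each carrying both groups. Titrate FCCP in each condition, and test whether the gap between maxima depends on assay temperature.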